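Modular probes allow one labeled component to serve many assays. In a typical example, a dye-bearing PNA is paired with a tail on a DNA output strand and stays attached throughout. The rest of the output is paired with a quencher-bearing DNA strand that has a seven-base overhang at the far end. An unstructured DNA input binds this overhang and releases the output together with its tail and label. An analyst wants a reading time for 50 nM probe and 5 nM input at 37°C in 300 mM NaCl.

Identify which base pairs the input must form and break, because these determine the appropriate rate constant. When DNA binds a PNA overhang and displaces DNA from that PNA, the reaction is unusually slow. Such a probe needs a ten-base overhang, only approaches 10⁵ M⁻¹s⁻¹ and takes minutes to tens of minutes.

In this probe, the PNA merely carries the dye, and its pairs remain intact. The overhang and the whole exchanged region are DNA. The usual all-DNA estimate therefore applies: the rate levels off near six overhang bases at roughly 10⁶ M⁻¹s⁻¹. Seven bases are sufficient.

With probe concentration R in excess, the time to 90% signal is 2.3/(kR). At 50 nM, this is about 46 seconds. Mix promptly and record every two or three seconds for five minutes, which accommodates ordinary variation between sequences.

Fit the trace to F(t) = F₀ + A[1 − exp(−k_obs·t)] and divide k_obs by R to obtain k. Once that trace confirms the expected speed, a reading at three to five minutes will serve for routine samples.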